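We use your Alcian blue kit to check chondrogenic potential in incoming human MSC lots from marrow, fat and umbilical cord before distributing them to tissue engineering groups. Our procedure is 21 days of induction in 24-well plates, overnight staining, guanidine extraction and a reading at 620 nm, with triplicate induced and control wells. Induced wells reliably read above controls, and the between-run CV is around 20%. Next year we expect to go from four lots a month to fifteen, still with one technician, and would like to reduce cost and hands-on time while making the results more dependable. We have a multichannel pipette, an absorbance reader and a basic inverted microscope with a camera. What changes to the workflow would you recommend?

I'd replace the monolayer assay with small pellets. Extracted Alcian blue also counts non-cartilage matrix and stain inside cells, so it can pass lots that fail your users, particularly from fat and cord. Until you switch, photograph wells at 20× before extraction and require more blue between the cells than in controls. Blue cell bodies alone shouldn't pass.

Spin 200,000 cells per well in polypropylene V-bottom 96-well plates at 500 g for five minutes. Feed 200 µL of medium containing 10 ng/mL TGF-β3 by multichannel three times weekly, saving medium and handling.

At day 21, photograph the pellets, digest three with papain and measure GAG per pellet by DMMB at 525 nm. Send a fourth for safranin O and collagen II staining, embedding several lots per block to cut costs.

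Batch lots fortnightly alongside a banked reference lot. Set pass limits against histology over the first ten to fifteen lots, then section only borderline ones and occasional spot checks.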